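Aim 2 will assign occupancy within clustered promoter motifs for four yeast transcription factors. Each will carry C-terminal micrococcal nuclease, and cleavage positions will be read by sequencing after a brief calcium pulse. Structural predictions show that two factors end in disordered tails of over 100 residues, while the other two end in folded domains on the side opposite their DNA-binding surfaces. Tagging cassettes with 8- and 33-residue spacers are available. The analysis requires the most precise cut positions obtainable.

None of these termini is fixed near DNA. On the disordered tails, removing 25 residues should barely alter the effective tether. On the outward-facing domains, it could put DNA out of reach. Primary analyses will therefore use the 33-residue cassette, with N-terminal tagging wherever another cleavage pattern is needed. Because supporting evidence covers few proteins, short fusions may be explored, but only beside their long counterparts, comparing signal and peak width at isolated motifs. Absent cleavage from a short fusion will not be scored as absent binding.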